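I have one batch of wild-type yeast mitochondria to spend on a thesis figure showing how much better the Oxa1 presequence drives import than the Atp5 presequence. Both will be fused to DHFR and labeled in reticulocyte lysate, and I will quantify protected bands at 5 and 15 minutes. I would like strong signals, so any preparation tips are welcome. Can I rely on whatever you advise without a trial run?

A hasty figure could show two equally good presequences when Oxa1 is really the stronger. The usual signal booster, ammonium sulfate precipitation followed by 8 M urea, lowers Oxa1-DHFR import and raises Atp5-DHFR import enough to erase the gap.

Leave both in their lysate. Prewarm 50 µg of mitochondria for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH, then add lysate last, to 1% by volume. Avoid a warm, diluted precursor mix, because Oxa1-DHFR aggregates within ten minutes at 100-fold dilution and 30°C without mitochondria. Include input lanes, proteinase K digestion and a control without membrane potential.

You can rely on untreated precursors and last-minute addition without a trial, since these effects are established for your constructs. Denaturing for yield in some later experiment would need a side-by-side test first. Don't count on added albumin or the co-chaperone TOMM34 to repair a urea-treated sample, as neither is an established rescue. For this figure, use both fusions untreated and accept the fainter Atp5 band.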